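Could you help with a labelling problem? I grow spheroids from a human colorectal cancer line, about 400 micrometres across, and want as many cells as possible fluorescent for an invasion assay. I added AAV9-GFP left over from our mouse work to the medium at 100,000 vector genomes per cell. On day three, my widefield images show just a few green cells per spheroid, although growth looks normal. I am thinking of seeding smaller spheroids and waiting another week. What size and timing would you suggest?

Keep your size and timing for now, and test the capsid first, with AAV6 as the leading candidate. AAV9 often does poorly in culture despite working well in mice. If it transduces your line inefficiently, smaller spheroids will still be mostly dark. AAV6 can work well in tumour spheroids, but the evidence is limited and lines differ, so check it on yours.

1. Obtain AAV6, AAV2 and AAV9 with the same promoter and GFP cassette. Include wells without vector. Testing only AAV2 against your present stock could leave you with the better of two poor options.
2. Set up each condition in both spheroids and flat cultures. A capsid that also fails on a monolayer has a problem that penetration cannot explain.
3. Dissociate and count spare spheroids and a spare flat well on the day of dosing. Volume in mL is cells × vector genomes (vg) per cell ÷ titre in vg/mL. At 100,000 vg per cell, 10,000 cells need 1 µL of a 1 × 10^12 vg/mL stock.
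4. Pipette vector into the medium, with one intact spheroid per low-adhesion well.
5. At 72 hours, take images, dissociate and measure the GFP-positive share of live single cells by flow cytometry. Set the gate on the wells without vector.
6. Section a few reserved spheroids, because a green shell can conceal a dark core. If you add fibroblasts to your model, stain for them and score them separately.
7. Take the best capsid forward with your final construct. Reduce the dose to the lowest that gives enough coverage while leaving viability, stress markers and invasion unchanged.

Check the signal again on the last day of your assay, since dividing cells dilute AAV genomes. If you later split a cargo across two vectors, expect far less activity than GFP coverage suggests and measure its function directly.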